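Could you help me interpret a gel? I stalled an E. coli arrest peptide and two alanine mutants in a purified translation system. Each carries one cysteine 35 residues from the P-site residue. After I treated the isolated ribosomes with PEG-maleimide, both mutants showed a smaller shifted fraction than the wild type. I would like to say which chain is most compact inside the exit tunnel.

You cannot rank them yet. Position 35 may already be outside the ribosome, where labelling levels off at a different height for each construct. Extended chains can level off lower than compact ones, so equating weak labelling with compaction could reverse your ranking.

Scan single cysteines from 45 inward to 20 in five-residue steps, going further if either end has not flattened. Calculate shifted/(shifted + unshifted), divide by that construct's exposed plateau, and find where the ratio crosses one half. The chain crossing farthest from the P site is most compact.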